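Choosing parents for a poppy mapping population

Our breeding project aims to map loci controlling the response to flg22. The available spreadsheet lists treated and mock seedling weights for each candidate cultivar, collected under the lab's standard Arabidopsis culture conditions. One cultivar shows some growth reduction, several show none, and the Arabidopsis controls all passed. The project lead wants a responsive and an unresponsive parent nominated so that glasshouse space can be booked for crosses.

1. Check the medium behind the spreadsheet before nominating anyone's preferred pair. Standard Arabidopsis liquid contains 1% sucrose, which can conceal flg22 inhibition in poppy and exaggerate cultivar differences. Crossing the apparent extremes could waste generations on two equally responsive parents. The passed controls offer no protection, since Arabidopsis responds in sucrose.

2. Rescreen the candidates in sucrose-free liquid Murashige and Skoog (MS) medium with vitamins at pH 5.7. Run a matched set with 1% sucrose at the same MS strength. The sugar effect has not been widely confirmed, and this pairing shows whether it explains your ranking.

3. Raise seedlings on solid MS for two to five days, then place them in 24-well plates with 500 µL of liquid per well. The germination agar may contain sucrose, because the change concerns the treatment stage.

4. Apply 5 µM flg22 or water to at least eight seedlings per cultivar, medium, and treatment. Replication matters because responsive poppies finish only about a quarter lighter than controls.

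5. Incubate for five to seven days at 23–25 °C under 16-hour days. Refresh neither medium, so that sugar remains the only difference.

6. Weigh, and compute 100 × (1 − mean treated weight / mean mock weight) within each cultivar, medium, and experiment. Matched mocks keep differences in vigour from being read as inhibition. Repeat independently and check that the controls are healthy.

7. Test remaining nonresponders for a reactive oxygen burst, using Amplex Red on roots or luminol on leaf discs. A flg22-specific burst demonstrates perception even when weight is unchanged.

8. Nominate parents only if their contrast persists without sucrose. Record contrasts that disappear as medium-dependent. If all candidates respond alike, screen more cultivars before booking space, because you have no unresponsive parent yet.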